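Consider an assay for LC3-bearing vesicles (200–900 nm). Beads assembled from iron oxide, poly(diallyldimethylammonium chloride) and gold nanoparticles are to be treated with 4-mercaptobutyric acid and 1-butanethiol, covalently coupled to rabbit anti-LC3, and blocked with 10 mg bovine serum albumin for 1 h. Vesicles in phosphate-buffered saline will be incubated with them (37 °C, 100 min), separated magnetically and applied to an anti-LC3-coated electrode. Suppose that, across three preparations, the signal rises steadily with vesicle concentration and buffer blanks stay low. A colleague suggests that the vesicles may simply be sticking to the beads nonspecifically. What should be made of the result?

I can see why the colleague asks. Exposed cationic polymer could attract negatively charged vesicles, and butanethiol adds hydrophobic patches. Such sticking would also rise with concentration and leave buffer blanks low, so neither observation excludes it.

But how much could it explain? The gold and carboxyl groups mask or offset some of the charge, and 10 mg of albumin is a generous block that adsorbs to both cationic and hydrophobic surfaces. Physiological salt weakens the remaining electrostatic attraction. There is also a second recognition step, because a vesicle carried along nonspecifically still needs LC3 to bind the electrode's antibody. Assuming unbound material is rinsed off, a wholly false curve would require substantial sticking at both surfaces. The low blanks at least suggest that the beads alone do not adhere much. I would expect some background, but probably not enough to produce the whole response.

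I therefore read this as a working, concentration-dependent assay, most likely detecting LC3-bearing vesicles. Before claiming that bead capture itself is specific, I would run the same series with non-immune rabbit IgG beads, ideally alongside LC3-negative vesicles. I expect much weaker responses from both, and comparable responses would make me revise that reading.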